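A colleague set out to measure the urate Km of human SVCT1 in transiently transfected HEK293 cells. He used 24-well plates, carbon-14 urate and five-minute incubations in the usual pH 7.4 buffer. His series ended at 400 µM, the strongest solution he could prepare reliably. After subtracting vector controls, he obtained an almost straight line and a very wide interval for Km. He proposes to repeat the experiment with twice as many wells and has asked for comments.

Extra wells will help little, because these concentrations lie well below a Km in the millimolar range. He needs more dissolved urate, and pH 10 buffer will hold 1.5 mM.

He might reject that option by reasoning that half the urate becomes dianion and that stressed cells lose further activity. That reasoning fails for this assay. He should expect SVCT1 to retain essentially all of its five-minute urate uptake, although nobody knows why and the evidence cannot exclude small changes.

I recommend testing 10 µM urate side by side at pH 7.4 and pH 10, using sodium-matched Krebs–Ringer buffer with 20 mM CAPS for the alkaline arm. He should subtract vector controls separately and put a confidence interval on the ratio. If it is close to one, with linear uptake and intact cells, he can repeat the entire curve at pH 10 and fit v = Vmax × S/(Km + S). Failing that, he should report neutral clearance only.

Any fitted constants belong to pH 10, and a Km around 1.5 mM will still be loosely determined.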